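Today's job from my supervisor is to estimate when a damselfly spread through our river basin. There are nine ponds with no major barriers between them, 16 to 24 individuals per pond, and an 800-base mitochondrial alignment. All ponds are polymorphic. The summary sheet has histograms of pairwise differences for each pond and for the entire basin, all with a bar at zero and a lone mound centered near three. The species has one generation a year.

Before running anything, I should decide whether one τ per pond can describe these data. It cannot when there are two peaks away from zero. The spatial expansion model then tends to settle on whichever dominates, often without being rejected, and neighboring ponds can appear to have very different ages. In that case I would simulate one and two expansions before dating anything.

The summary sheet answers this. Every pond has the same lone mound, and the basin-wide histogram, where I would look for a peak that individual ponds had lost, adds no other. The bar at zero is expected from close relatives sharing a pond and is already part of the model. The standard analysis is the right one, so here is my plan.

1. I will include all nine ponds, since each is polymorphic and has at least ten sequences.

2. I will fit the spatial expansion model to each in Arlequin, with 1,000 bootstrap replicates for the fit test and intervals.

3. I will draw each expected curve over its histogram to confirm that it follows the mound. Provided the model fits, I will accept τ and its interval.

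4. I will convert with years = τ × g/(2μL). Here g is one year and L is 800, so the age is τ/(1,600μ), with μ per site per generation. The interval limits get the same conversion.

5. I will check that my rates are per lineage, halving any quoted as divergence between two lineages, and repeat the calculation over the plausible range.

The rate deserves most of my attention, because a tenfold lower value makes every date tenfold older. My supervisor will get one expansion age, expressed as a range across ponds and rates, with a note that it rests on a single locus.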